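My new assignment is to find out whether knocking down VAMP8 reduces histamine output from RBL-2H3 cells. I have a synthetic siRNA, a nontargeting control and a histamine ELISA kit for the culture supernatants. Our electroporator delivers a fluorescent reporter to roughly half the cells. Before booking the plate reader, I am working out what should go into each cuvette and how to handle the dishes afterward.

The ELISA pools histamine from every cell, so those that escape delivery will mask the knockdown. One day of G418 can enrich plasmid recipients from half to around nine-tenths. Since siRNA confers no resistance, I will co-electroporate an empty neomycin-resistance plasmid with each duplex, using at least twice as many cells. Both arms will recover for 24 hours, receive 0.6 mg/ml G418 until hour 48, and be washed and assayed at equal viable numbers. The supporting evidence is narrow, so I will blot for VAMP8 with and without selection.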